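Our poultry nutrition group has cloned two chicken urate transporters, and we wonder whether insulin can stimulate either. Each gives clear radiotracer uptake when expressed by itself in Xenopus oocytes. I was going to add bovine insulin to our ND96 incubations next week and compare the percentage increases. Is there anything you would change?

Replace the KCl with equimolar NaCl during both insulin pretreatment (30 minutes, 50 nM to 1 μM) and uptake. You are borrowing the oocyte's receptor, and ND96's 2 mM potassium can obscure severalfold stimulation. Run normal ND96 too, with untreated and water-injected controls in each. Compare background-corrected absolute gains as well as percentages, since baselines may shift unequally and distort your ranking. Evidence for bird transporters is lacking, so first check that yours work without potassium. A response would demonstrate regulatory capacity, leaving its size in chickens open.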